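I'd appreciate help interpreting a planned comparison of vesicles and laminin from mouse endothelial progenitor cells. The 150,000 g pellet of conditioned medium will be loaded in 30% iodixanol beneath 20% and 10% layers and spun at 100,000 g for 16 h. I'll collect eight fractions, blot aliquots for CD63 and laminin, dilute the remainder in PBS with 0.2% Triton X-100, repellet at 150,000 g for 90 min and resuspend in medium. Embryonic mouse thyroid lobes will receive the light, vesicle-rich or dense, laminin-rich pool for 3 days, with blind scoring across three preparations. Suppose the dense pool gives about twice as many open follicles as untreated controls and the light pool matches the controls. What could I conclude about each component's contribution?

You could conclude that the dense pool contains something that promotes follicle opening, but nothing about whether intact vesicles contribute. The 0.2% Triton X-100 wash is roughly ten times its critical micelle concentration and will dissolve most vesicle membranes, leaving their cargo in the discarded supernatant. Laminin aggregates can survive and pellet. Your blots would miss this loss because those aliquots are taken beforehand.

The long spin is much less concerning, since iodixanol is gentle and the dense pool remains active.

Repeat with detergent-free PBS, confirm vesicle recovery in the final pools, and include unfractionated pellet as a positive control. Attributing the dense activity to laminin itself requires depleting or blocking it.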